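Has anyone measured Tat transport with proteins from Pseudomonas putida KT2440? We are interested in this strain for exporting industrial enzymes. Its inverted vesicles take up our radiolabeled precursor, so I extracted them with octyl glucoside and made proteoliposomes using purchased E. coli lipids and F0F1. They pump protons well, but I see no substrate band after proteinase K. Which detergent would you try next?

Before changing detergent, test for a missing glycolipid. E. coli Tat tolerates octyl glucoside, yet its proteoliposomes stay essentially inactive until MPIase is put back. Neither crude extract nor bought lipid reliably supplies it. That finding comes from a single laboratory and is untested in other organisms, so treat it as a hypothesis for P. putida.

Split your batch. Give one half liposomes containing purified E. coli MPIase and dioleoylglycerol, both at 25% of phospholipid. Give the other half liposomes with dioleoylglycerol alone. Use four parts proteoliposome phospholipid to one part donor, which brings each additive to about 5%. Freeze, thaw and sonicate three times, pass through 0.4 µm pores, and repeat your assay, ideally beside an E. coli TatABC positive control.

Compare protected/input ratios after correcting for loading, and include precursor-sized material because cleavage may not occur. A real gain should disappear with an uncoupler, a twin-lysine substrate or detergent during proteolysis. If only the E. coli control responds, your system may need something else, and a detergent screen becomes reasonable.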